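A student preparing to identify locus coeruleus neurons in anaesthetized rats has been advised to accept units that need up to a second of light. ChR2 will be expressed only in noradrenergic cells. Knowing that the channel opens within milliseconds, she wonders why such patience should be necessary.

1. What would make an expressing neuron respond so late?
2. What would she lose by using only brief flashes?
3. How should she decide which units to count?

1. The likely cause in vivo is a small photocurrent, which charges the membrane to threshold slowly. In rat locus coeruleus slices, cells with large currents fire within milliseconds, whereas those with small currents often need longer illumination and fire with more jitter.

2. She would lose the units that need about 0.1–1 s of light. On an estimate drawn from few cells, brief-flash criteria reject roughly a third to a half of light-excited units.

3. She should confirm specific expression by dopamine β-hydroxylase staining, start with 1 s, 20 mW, 445 nm pulses, and keep units that rise above baseline. Testing at 5–100 ms then shows which also lock. A rate rise alone does not prove direct activation, and results differ between labs, so she should check long pulses in slices, reporting slow units separately if unlabelled neighbours are excited. Given the expected result, excitation of labelled cells alone, she should count slow units as provisionally tagged and note the duration each needs.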